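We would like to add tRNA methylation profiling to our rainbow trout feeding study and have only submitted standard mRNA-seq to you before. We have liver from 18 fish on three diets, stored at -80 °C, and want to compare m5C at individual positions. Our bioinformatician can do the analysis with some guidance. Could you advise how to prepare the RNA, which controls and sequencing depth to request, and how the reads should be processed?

We recommend tRNA bisulfite sequencing of all 18 fish individually, after a pilot on two. Extract 20 to 30 mg of frozen liver with TRIzol or a kit that retains small RNA, as standard mRNA columns lose tRNA. Treat with DNase and aim to submit 2 to 5 µg with a RIN above 7.

Request size selection, deacylation, AlkB demethylation to improve read-through, bisulfite conversion and end repair, then libraries with UMIs and a processive reverse transcriptase. Balance diets across batches. Spike every sample with an unmodified tRNA transcript, aiming for 99% conversion, and include an unconverted, AlkB-treated library per diet to reveal sequence variants and misread bases. Start with 10 to 20 million reads per sample, at least 100 bases long, and adjust after the pilot.

For analysis, predict trout tRNAs with tRNAscan-SE, add mitochondrial tRNAs, remove introns, append CCA and merge sequences identical after conversion, which matters in the duplicated salmonid genome. Trim, align with a bisulfite-aware tool such as meRanTK, deduplicate and remove poorly converted reads. Calculate C/(C+T) at positions with at least 100 reads, expecting strong signals at 48 to 50. Set aside positions where merged genes encode a mix of C and T, especially 20, 20a and 20b, where a modified U (probably acp3U) can be misread as C and mimic m5C.

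Compare diets by beta-binomial regression with FDR correction, accounting for tank, since tankmates are not independent. Confirm key sites by bisulfite amplicon sequencing, which is also the cheaper route if only a few tRNAs interest you.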